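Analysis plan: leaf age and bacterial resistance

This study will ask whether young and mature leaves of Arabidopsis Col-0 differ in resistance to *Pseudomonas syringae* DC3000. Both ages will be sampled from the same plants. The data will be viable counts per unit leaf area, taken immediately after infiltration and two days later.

We will inoculate wild type and its coronatine-deficient mutant separately, because wild type can multiply equally at both ages while the mutant does better in young leaves. Findings vary among laboratories, so our first experiment will check this pattern. After confirming equal delivery, we will estimate each strain's young-minus-mature difference in mean log₁₀ CFU/cm², with confidence intervals, and test the age × strain interaction, accounting for plant. Matching wild-type counts alone will not establish similar resistance. If the mutant's difference is clearly larger, we will retain and report both strains.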